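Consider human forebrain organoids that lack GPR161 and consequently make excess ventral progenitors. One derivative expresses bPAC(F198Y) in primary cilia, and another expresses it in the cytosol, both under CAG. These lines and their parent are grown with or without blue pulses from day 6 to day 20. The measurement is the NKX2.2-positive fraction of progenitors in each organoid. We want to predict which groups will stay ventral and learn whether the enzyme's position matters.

Start from what sets the fraction. cAMP activates protein kinase A, which promotes GLI3 repressor formation and opposes ventral fate. Losing GPR161 weakens this brake. Position protects the cytosolic group only if its cAMP stays away from that machinery. Strong, prolonged production may defeat the separation. That explanation is untested, but sustained cytosolic bPAC activity does dorsalise this mutant, as does forskolin.

Therefore rank by activity first. The parent should be most ventral, dark bPAC lines similar or slightly less so, and both lit bPAC lines least ventral.

Each measured fraction combines a line's baseline, any general light effect and the cyclase effect. Subtraction removes the baseline:

D = ventral fraction in darkness − ventral fraction in light.

Subtracting D(parent) then isolates each cyclase's effect. Comparing constructs cancels that shared term:

Interaction = D(ciliary) − D(cytosolic).

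Report this with a confidence interval. A positive D(ciliary) alone shows only sufficiency, and an interval spanning zero does not establish equal potency. Evidence is limited, so measure both changes yourself. To seek specificity, reduce light or expression and measure cAMP in both compartments.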